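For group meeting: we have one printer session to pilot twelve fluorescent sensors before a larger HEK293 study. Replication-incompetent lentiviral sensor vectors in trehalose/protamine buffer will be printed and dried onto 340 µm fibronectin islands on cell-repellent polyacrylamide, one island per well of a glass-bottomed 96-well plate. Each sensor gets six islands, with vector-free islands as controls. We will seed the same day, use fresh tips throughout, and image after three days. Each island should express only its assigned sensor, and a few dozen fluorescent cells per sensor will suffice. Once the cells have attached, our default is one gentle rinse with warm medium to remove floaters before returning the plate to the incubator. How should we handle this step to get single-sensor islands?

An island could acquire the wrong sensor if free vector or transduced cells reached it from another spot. The question for the rinse is therefore whether anything it dislodges has a path to a different island. In this plate, each island sits alone in its own well. Loosened vector, or a floating cell that has taken some up, can settle only in the well assigned to that same sensor. Fresh tips close the pipetting route between wells, and replication-incompetent vectors will not generate a spreading infection during the three days. The vector-free islands would reveal any unexpected carryover.

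That leaves the possibility of washing away too many cells. A 340 µm island covers about 0.09 mm², enough for at least a hundred or so HEK293 cells at confluence. Six islands could hold 600 or more, so a few dozen positives requires only around 6% to express the sensor. Transduction after drying is unmeasured, but the requirement is modest and the pilot will test it. Cells attached to fibronectin should mostly withstand one slow addition of warm medium, while removing floaters will make the islands easier to image.

The step should stay as planned. Once the cells have attached, rinse once gently with warm medium, using fresh tips, and return the plate to the incubator.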